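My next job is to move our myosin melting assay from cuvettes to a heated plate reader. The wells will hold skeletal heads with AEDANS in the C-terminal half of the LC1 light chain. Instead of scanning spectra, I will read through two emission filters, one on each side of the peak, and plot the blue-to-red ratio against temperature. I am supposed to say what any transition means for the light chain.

A rising ratio will mean bluer emission, and I would normally write "burial". But this labelled chain emits about 5 nm further to the blue when free than when bound. Release could raise the ratio too, and using filters does nothing to separate the two.

So the plate needs wells of labelled LC1 alone. I will clear every stock of unreacted dye, which could redden those wells and hide the difference. Then I will take repeat readings of free chain and unheated heads with the same label site, buffer and temperature, confirm them with full spectra, and run the free chain through the ramp.

If those wells never become bluer than the unheated heads, release alone is insufficient, and I will pursue burial or aggregation. If they are bluer at any point, I have learned only that release could contribute. To name it as the cause, I would need a separate measurement showing that the chain leaves at the transition, in amounts that explain the change. Without that, my plot gets the caption "thermal change around the label".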